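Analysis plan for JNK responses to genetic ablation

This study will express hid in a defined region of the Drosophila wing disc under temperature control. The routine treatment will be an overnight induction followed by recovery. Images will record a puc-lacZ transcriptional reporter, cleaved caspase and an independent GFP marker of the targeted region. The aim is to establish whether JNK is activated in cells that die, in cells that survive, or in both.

The primary comparison will be between the routine treatment and a short pulse with recovery. After 6 h of recovery, a 6 h pulse raises puc-lacZ in dying and surviving cells, while a 16 h pulse leaves it strongly reduced in dying cells. Analyzing the routine treatment alone would therefore miss a response that dying cells can show.

1. Larvae will be reared at 18 °C. The short-pulse group will spend 6 h at 30 °C and then 6 h at 18 °C. These times work with ptc-Gal4 and Gal80ts but have not been shown to be optimal. Lighter killing is expected and will not count as failed ablation.
2. The routine group will be processed in parallel, as will a group fixed immediately after the short pulse. At that early point caspases are active with little reporter induction, so a negative result there will not be read as an absent response.
3. Every temperature program will also be applied to larvae without hid, which will provide its reporter baseline.
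4. The targeted region will be outlined from GFP. Cells within it will be classed as dying or surviving by cleaved caspase, and reporter induction will be assessed separately for each class. Schedules will not be pooled.
5. The outcome will be which classes are labeled under each schedule. Because the expected patterns are only qualitative, no effect size will be assumed.
6. Weak reporter in dying cells after the long pulse will be described without assigning a cause. Loss of reporter during apoptosis and truly low JNK activity both remain possible. Labeled survivors within the region will not be taken as proof of signaling from dying cells, since they too were exposed to Hid.

If the routine treatment and the short pulse with recovery label the same classes, the routine treatment will be retained and conclusions restricted to the sampled times. If they label different classes, the study will proceed to a time course and report every pattern with its pulse and recovery times.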